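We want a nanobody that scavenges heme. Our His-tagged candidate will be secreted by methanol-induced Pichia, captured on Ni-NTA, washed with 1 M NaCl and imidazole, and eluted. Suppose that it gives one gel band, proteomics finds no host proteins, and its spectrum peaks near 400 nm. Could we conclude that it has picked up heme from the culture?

Best answer: The obvious objection is a contaminating yeast hemoprotein, but your proteomics would answer that.

The weaker link is treating survival through purification as proof of specific recognition. Any substance that sticks firmly to a protein's surface will arrive in the same tube, and methods that identify polypeptides cannot tell you what it is.

Pichia grown on methanol releases a yellow pigment that stays on nanobodies through imidazole and high salt, probably by several kinds of contact together. It absorbs broadly near 400 nm, where you would look for heme's Soret band. You could thus credit a useless candidate with binding.

Start from colorless protein. After the imidazole wash, pass 20 column volumes of 1% LDAO detergent over the bound nanobody, in 20 mM Tris, 150 mM NaCl, pH 8.0. Follow with 30 volumes without detergent, then elute. Expect little protein loss, and don't swap in Triton X-100, which is ineffective. LDAO might remove real heme too, so loss of color won't settle your question. Treat an unrelated nanobody identically, confirm that neither absorbs at 350–500 nm, dialyze away the imidazole, which itself binds heme, and then titrate both with known amounts of hemin.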